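Some measurements quietly set a higher bar than the question does.

A T cell receptor may equip cells to destroy a tumour, yet fail a screen that asks whether those cells proliferate. The tumour possibly offers too little of the additional encouragement needed for division.

Likewise, motor proteins can crowd a microtubule while giving little of the diffraction signal used to count them. That signal comes from a regular repeat, which floppy motors blur. Either way, real positives fail a condition that nobody meant to impose.

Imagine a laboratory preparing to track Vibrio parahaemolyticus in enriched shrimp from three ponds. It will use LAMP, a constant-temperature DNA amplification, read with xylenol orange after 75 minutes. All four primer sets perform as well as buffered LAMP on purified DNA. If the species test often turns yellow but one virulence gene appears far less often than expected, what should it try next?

This dye also raises the bar, leaving modest responses uncounted. Amplification, like killing or binding, is what matters. Strong acidification, like division or regularity, is what gets recorded. The ponds could seem safer than they are.

The next move is to change the readout, since a lone primer set can amplify in shrimp extract without yellowing, whatever its record on pure DNA. Run qPCR on species-positive extracts that were negative for the gene. Then check every target in shrimp spiked with 1 to 10,000 colony-forming units per portion and enriched, comparing colour, gel and qPCR. Product on the gel without yellow implicates the readout. Extending incubation to 90 minutes may help, but needs validation with fresh negative controls. Meanwhile, confirm colour negatives for every weak or unchecked target.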